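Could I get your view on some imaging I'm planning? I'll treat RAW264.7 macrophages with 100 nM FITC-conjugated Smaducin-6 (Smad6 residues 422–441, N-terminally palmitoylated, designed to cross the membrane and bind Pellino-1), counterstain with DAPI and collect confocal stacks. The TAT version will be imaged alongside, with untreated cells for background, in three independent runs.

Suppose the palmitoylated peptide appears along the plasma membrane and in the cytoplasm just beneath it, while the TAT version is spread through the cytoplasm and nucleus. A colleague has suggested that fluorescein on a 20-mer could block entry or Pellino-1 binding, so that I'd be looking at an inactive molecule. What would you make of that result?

If these images misled despite clean backgrounds, the fault would lie in something untreated cells cannot reveal, such as the label or sample preparation.

Blocked entry fits poorly. Signal extends into the cytoplasm, and the TAT version enters carrying the same dye. Free fluorescein would not explain two distinct patterns, each matching its delivery group. Impaired Pellino-1 binding is possible if the dye sits on a contact residue, but it would have to govern the distribution to change this reading. Palmitate and TAT are much likelier to do that, so even a non-binding conjugate would probably look similar.

Fixation, if used, could redistribute surface-bound or endosomal TAT peptide and exaggerate its nuclear signal. That is a credible qualification for the comparator, easily checked in live cells, but it would hardly create the palmitoylated peptide's membrane enrichment.

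The result therefore supports the straightforward reading: palmitoylated Smaducin-6 concentrates at and just beneath the plasma membrane, while the TAT version distributes more widely. The colleague's concern does not overturn that. The images establish neither Pellino-1 binding nor which membrane leaflet holds the peptide. If activity of the conjugate is to be claimed, labelled and unlabelled peptide should be compared for inhibition of LPS-induced IL-6.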